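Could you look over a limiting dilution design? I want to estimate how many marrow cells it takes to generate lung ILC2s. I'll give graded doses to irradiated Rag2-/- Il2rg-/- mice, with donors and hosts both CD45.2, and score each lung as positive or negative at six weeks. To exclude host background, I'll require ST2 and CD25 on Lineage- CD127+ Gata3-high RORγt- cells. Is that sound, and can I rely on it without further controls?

Yes, Gata3 alone is insufficient, and yes, yours is a workable gate for mature lung ILC2s at six weeks. Those cells carry both markers, whereas the cells found in untreated hosts lack them.

You still need controls, though. Some labs detect the host population and others don't, and it isn't established that it stays marker-negative after irradiation and transfer. In your design, a few stray events could turn a negative mouse positive and inflate the precursor frequency.

1. Reserve about three irradiated hosts as a zero-cell dose.
2. Run their lungs and a wild-type lung through your full panel, including viability dye and fluorescence-minus-one controls, at the recipients' event count.
3. Fix your gates and scoring threshold against these hosts before opening the recipient files.
4. Log Gata3-high cells lacking either marker separately, because they could come from either source.

Your lowest doses are meant to give borderline lungs, and counts near background need direct evidence of origin, as would any result from marker-positive hosts. Use CD45.1 marrow for the series, and score only CD45.1+ ILC2s.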